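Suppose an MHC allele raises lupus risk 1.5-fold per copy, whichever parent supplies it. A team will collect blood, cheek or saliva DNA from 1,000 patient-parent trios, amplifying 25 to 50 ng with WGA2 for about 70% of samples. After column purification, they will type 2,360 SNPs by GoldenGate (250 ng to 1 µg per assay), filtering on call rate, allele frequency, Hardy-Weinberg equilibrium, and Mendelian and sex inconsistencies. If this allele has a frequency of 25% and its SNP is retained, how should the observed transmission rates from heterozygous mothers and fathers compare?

GoldenGate reads the relative signal from two allele-specific extension and ligation products, so uneven amplification could make a heterozygote look homozygous and distort your transmission counts. However, 25 to 50 ng is roughly 4,000 to 8,000 diploid genomes, which makes random dropout unlikely even allowing for bacterial DNA in saliva. SNPs that amplify badly should mostly fail your filters. Residual errors might shift overall transmission slightly, but creating a parental difference would require substantially more miscalls in one sex, and nothing here suggests that.

Counting also needs care when both parents and the child are heterozygous, as in roughly 8% of trios, because parental origin is ambiguous. Dropping those trios raises both rates to about 62.5%, but does so equally.

With no risk effect, you would see 50% transmission from each side. With this allele, you should see about the same rate from mothers and fathers, 1.5/(1 + 1.5), or 60%, when ambiguous trios are properly accounted for. You will have roughly 420 heterozygous parents of each sex, so a chance gap of three or four percentage points would be ordinary and would not indicate a parent-of-origin effect.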